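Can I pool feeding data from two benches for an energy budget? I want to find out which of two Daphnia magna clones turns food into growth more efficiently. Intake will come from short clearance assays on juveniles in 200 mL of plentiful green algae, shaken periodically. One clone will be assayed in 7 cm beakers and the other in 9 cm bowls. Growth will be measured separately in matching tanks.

Assay both clones in the same glassware. Your beakers hold about 5 cm of water and your bowls about 3 cm, and young Daphnia swim and clear algae more slowly in taller, narrower water, even when oxygen and animal-free controls agree. The beaker clone would get a lower intake estimate and so look more efficient for the same growth. If you need both containers, split each clone between them, run them simultaneously and include geometry as a factor. Otherwise, choose one container, one fill depth and one shaking schedule before collecting any budget data.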